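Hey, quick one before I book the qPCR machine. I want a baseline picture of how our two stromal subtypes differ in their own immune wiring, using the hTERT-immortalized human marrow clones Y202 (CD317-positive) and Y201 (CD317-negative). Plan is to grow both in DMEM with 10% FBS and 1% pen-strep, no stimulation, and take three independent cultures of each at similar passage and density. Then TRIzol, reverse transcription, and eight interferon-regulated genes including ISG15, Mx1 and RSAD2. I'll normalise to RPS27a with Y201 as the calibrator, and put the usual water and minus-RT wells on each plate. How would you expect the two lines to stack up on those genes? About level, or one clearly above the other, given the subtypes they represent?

The marker separating these clones is itself informative. CD317, also called BST2 or tetherin, is an interferon-stimulated gene and shares regulatory machinery with ISG15, Mx1 and RSAD2. A clone that keeps CD317 on without stimulation is therefore likely to have higher resting activity across that programme.

If the result misled despite clean water and minus-RT wells, the cause could lie in the cultures themselves. An unnoticed virus or mycoplasma in Y202 could induce real interferon-responsive transcripts, and three cultures from one stock would all share it. To explain the difference, though, infection would have to persist selectively in that line and sustain a broad response. Nothing described suggests this, and CD317-positive cells also occur in primary marrow stromal populations. Shared medium and the same immortalisation approach give no particular reason for one-sided activation. Contamination is thus an unlikely explanation, and routine culture screening is proportionate.

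The controls would also miss a difference in RPS27a expression. However, a one-cycle offset would shift every ratio only twofold, and a large offset is unlikely at similar density in the same medium. That could matter for a marginal gene, but would hardly create a strong signature. Raw reference Ct values at equal RNA input will show whether it matters.

Y202 should come out clearly above Y201 on most or all of the eight genes, including ISG15, Mx1 and RSAD2. With Y201 set to one, a rough expectation is severalfold or more, varying by gene, with the least precise ratios where Y201 is near the detection limit. The qPCR can be booked as planned, and that pattern would reasonably be read as higher baseline interferon-related expression in the CD317-positive clone.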